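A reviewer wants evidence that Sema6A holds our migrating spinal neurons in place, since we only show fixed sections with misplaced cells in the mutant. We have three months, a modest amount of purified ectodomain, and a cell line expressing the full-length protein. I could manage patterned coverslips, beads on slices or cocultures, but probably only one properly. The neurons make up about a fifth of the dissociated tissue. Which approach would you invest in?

I'd invest in patterned coverslips with time-lapse imaging. The reviewer wants to see Sema6A change how these neurons move, and patterns give you a defined boundary for little protein. You can also score cells individually, so 20% purity is workable. Use a reporter if you have one, or fix after filming and match marker staining to the tracks on gridded coverslips.

Spend the first two weeks confirming that the neurons migrate on laminin and that your ectodomain is active, for example by collapsing growth cones known to respond. If it is an Fc fusion, precluster it with anti-Fc. Make stripes about 50 µm wide, trying 10 and 50 µg/mL with a fluorescent tracer, then coat everything with laminin. Keep the higher dose even if the lower one repels other cells, because stopping cells can take more protein than repelling them. That may not hold for Sema6A, so run both together before calling your neurons unresponsive. Include control protein stripes matched to each dose and uniform Sema6A, with small coating volumes to stretch your stock.

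Plate sparsely at the age when the cells normally migrate, and image every ten minutes for 12 to 24 hours. Measure speed, time spent stationary and the outcome of each border encounter. Slowing on Sema6A suggests a stop signal, whereas turning back suggests a barrier. Either could hold neurons in place, and endpoint counts alone can miss the first. The other cells provide a useful internal comparison.

Aim for three or four independent litters, scored blind, by week ten. If you can, add neurons lacking the likely receptor, plexin-A2 or A4, to test specificity. Sema6A mutant neurons are informative too, since they should still respond if the protein is a cue from their surroundings.

Switch to coculture by week three if the ectodomain is inactive or the neurons only migrate out of explants. Confront them with patches of your expressing line or its parental control, which tests the membrane-bound protein, although the borders are less tidy. Beads on slices are better when migration requires intact tissue, but placement and dose vary enough that I'd only choose them if your slice cultures already work.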